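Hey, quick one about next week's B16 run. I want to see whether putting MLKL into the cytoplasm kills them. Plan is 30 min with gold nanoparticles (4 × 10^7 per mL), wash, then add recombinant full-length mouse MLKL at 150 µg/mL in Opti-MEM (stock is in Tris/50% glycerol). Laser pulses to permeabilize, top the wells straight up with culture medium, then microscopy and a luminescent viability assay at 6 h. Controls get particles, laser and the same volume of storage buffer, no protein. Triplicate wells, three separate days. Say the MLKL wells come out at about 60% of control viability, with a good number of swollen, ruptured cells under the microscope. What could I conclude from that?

Let's first see what the comparison cancels. Both sets of wells get particles, laser, Tris and glycerol, so injury from those is already in the baseline. A luminescent ATP signal could fall through metabolic stress alone, but the swollen, ruptured cells tell us there is real lysis, provided they are clearly more frequent than in the controls.

Next, we never wash the protein away, so could it attack from outside? We start at roughly 3 µM, then dilute it with medium for the six hours. To explain the result, that external protein would have to kill something like four cells in ten. MLKL damages membranes by engaging lipids such as phosphoinositides on the cytoplasmic face. The outer face of a healthy cell offers little of these, the full-length protein is largely autoinhibited, and the laser pores reseal within minutes at most. External killing on that scale is therefore unlikely. A well with particles and MLKL but no laser would confirm this cheaply, and we should expect it to look healthy.

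We might also ask whether unphosphorylated MLKL can do anything once inside. Normally RIPK3 switches it on, but autoinhibition is imperfect, and a sudden load of recombinant protein could contain or generate enough active molecules to damage the membrane from the susceptible side. That makes killing plausible, although it leaves the activation route open.

So we can reasonably conclude that delivering this MLKL preparation kills B16 cells, lowering viability by about 40% beyond the procedure itself, with a necroptosis-like morphology and most likely by acting from the cytoplasm. The survivors need not be resistant, since many may have received little or no protein. We haven't shown RIPK3-dependent necroptosis, and if we want to attribute the death specifically to MLKL's membrane-disrupting activity, a similarly purified inactive mutant is the next comparison.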